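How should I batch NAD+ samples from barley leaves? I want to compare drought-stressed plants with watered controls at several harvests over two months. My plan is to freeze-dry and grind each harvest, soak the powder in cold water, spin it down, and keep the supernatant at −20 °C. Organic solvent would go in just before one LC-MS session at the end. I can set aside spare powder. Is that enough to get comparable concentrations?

Most people would freeze the supernatants, keep them from thawing, and assume that at worst they will underestimate NAD+. That assumption fails for another dried material. When human blood spots on untreated cards are eluted in water, a couple of months at −20 °C takes the measured NAD+ to around 1.5 to nearly 3 times its starting level, presumably through enzymes that survive drying. Barley may or may not do this, but your extracts also sit in water before meeting solvent, and any drift would be confounded with harvest date.

Test it before the main experiment.

1. Extract a few stressed plants and a few controls, since the two might behave differently in storage. Analyse one portion of each extract immediately.

2. Freeze a second portion in water. Mix a third with two volumes of acetonitrile, such as 150 µL plus 300 µL, and then freeze it. The order is crucial. In blood eluates, 67% acetonitrile blocks the rise when present from the start, but adding it later does not bring the reading back down.

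3. Wait as long as your earliest harvest will wait, then analyse both portions at the same final solvent composition. Calculate 100 × stored concentration ÷ immediate concentration, corrected for dilution.

4. Accept a condition only if it gives 85–115%. If the water portions climb, acetonitrile is your first candidate, but it must pass for leaves as well. Test −80 °C in the same way if you want to use it.

5. Compare with promptly extracted fresh leaf on the same dry-weight basis, because a stable extract can still have lost NAD+ during preparation. Check stored powder too if it is to be your backup.

6. Assess any other analyte separately. NMN, for example, reads low in stored blood spot eluates even with acetonitrile.

If a stored batch proves to be affected, re-extract validated powder or harvest again, and do not divide by a correction factor. Batch your barley under whichever condition passes, and if neither does, analyse each harvest on the day you extract it.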